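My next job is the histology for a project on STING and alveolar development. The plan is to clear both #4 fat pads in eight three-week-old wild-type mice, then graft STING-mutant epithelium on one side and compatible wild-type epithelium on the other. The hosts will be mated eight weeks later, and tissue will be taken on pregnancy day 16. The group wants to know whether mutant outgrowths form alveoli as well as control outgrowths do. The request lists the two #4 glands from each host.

Seeing STING and #4 on the same request makes me pause. When dams lacking STING function throughout the body nurse foster litters, their thoracic #3 glands involute by mid-lactation while #4 markers remain normal. If I were explaining poor pup growth in those animals, I would need both positions.

Here, though, the mutant cells will be confined to a graft in one #4 fat pad, and the question concerns that graft. The hosts' #3 glands will contain only their own wild-type tissue and cannot tell me how the transplanted epithelium develops. The requested glands are the right ones, and these are my steps.

1. I will record which side receives each genotype, alternating sides between hosts, and keep the tissue removed at clearing to confirm that it contains the host's ductal tree.
2. I will time the pregnancies from the vaginal plug and remove both grafted glands on day 16.
3. I will spread each gland flat, fix it overnight in chilled 4% paraformaldehyde, and embed it in paraffin under a coded label.
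4. I will cut sections at several matched depths and stain them with H&E, processing the two sides together.
5. I will check that each graft has grown, reporting failed takes by genotype and excluding any pad with incomplete clearing.
6. Without knowing the genotype, I will measure alveolar number per unit area and alveolar size in evenly spaced fields across each outgrowth.
7. I will average the fields for each gland and compare mutant with wild type in a paired analysis, with the host as the replicate.

The report will describe how the grafted epithelium develops in a wild-type host during pregnancy, which is what the group wants to know. I will go ahead with the two #4 glands as requested.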